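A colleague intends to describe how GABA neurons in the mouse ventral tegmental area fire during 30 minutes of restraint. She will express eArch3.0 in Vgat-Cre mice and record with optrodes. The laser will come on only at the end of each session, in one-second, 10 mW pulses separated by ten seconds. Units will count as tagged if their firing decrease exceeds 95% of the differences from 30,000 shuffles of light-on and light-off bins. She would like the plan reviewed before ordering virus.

Tagging data arise when a brief flash activates the pump and a recorded cell's firing drops. Repeating the flash gives many lit and unlit bins, and shuffling their labels shows how large a drop chance would produce. The opsin only has to work for the length of each flash.

Opsin choice becomes a concern when the light stays on. With 10 mW over these cell bodies in restrained mice, eArch3.0's effect on accumbens oscillations weakens over one minute, while eNpHR3.0's endures for 30 minutes. Anyone needing continuous inhibition should pick eNpHR3.0 and, as outcomes are not uniform across labs, verify that firing stays down.

Her session lasts half an hour, but each exposure lasts one second, and the activity she wants to describe is recorded before the laser comes on. Nothing in her question depends on lasting suppression. eArch3.0 works well over seconds, and her shuffle test establishes the responsiveness she needs. She should order the eArch3.0 virus and proceed as written.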